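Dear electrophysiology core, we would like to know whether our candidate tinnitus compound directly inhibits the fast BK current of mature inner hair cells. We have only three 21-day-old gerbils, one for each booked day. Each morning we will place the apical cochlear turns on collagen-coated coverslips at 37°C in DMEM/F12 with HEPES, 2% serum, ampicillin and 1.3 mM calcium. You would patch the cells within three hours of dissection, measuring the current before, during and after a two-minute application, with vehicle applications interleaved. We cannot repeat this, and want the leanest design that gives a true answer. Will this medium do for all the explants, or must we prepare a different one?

With only three animals, the thing to establish is whether a few hours in your medium could remove the current or alter its response to the compound. At 21 days, gerbil inner hair cells are past hearing onset and carry a large fast BK current, so the medium does not have to support any further maturation. Mature cochlear tissue does survive poorly in prolonged culture, but three hours is a reasonable window, particularly for apical inner hair cells.

The strongest case against the medium is that an ingredient lingers and masks inhibition. An aminoglycoside would deserve attention because it enters hair cells and accumulates, but ampicillin is a beta-lactam and does not share that behaviour. Serum albumin could bind your compound and lower its free concentration. However, the serum is in the holding medium, and ordinary superfusion with recording saline clears it before we apply anything. The same exchange removes the amino acids and any phenol red.

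Your 1.3 mM calcium matches perilymph, and the fast BK current in these cells depends little on calcium entry, which also makes an indirect effect through calcium channels less likely. HEPES helps to steady the pH during handling, and collagen merely anchors the tissue. None of these gives us a reason to reformulate.

A subtler possibility is that time at 37°C shifts channel phosphorylation and hence gating. That might change the starting current, but each cell serves as its own control, and a slow drift would not mimic inhibition that appears within two minutes and reverses on washout. Your interleaved vehicle applications already cover rundown and perfusion artefacts. Changing the medium between days would only confound medium with animal.

Yes, use this medium for all the explants on all three days, and keep the recording design as you have described it. We are confident that it suits this short holding period, and there is no need to prepare a different one.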